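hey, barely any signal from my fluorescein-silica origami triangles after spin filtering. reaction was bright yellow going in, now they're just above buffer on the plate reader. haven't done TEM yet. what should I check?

Most likely the dye never got into the silica and washed through, since the starting yellow only shows that dye was present. Plain fluorescein won't anchor. You need FITC coupled to APTES first, typically overnight in dry ethanol in the dark. TEOS can outcompete this bulky silane, so grow the shell, purify, then give the dye silane about three days, titrating up from 1 mol% of the TEOS. The competition varies between labs, so check against adding both together.

Read the filtrate and retained sample at pH 8, around 490 nm excitation and 520 nm emission, because acidity dims fluorescein. Then check the retained A260. Good DNA recovery with little fluorescence points to poor labeling. Little DNA means the triangles probably stuck to the membrane, especially if it's yellow, so try gentle pelleting instead.

Do an unstained TEM grid before remaking anything, ideally with unfiltered material too. If there's no shell, fix the coating first.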